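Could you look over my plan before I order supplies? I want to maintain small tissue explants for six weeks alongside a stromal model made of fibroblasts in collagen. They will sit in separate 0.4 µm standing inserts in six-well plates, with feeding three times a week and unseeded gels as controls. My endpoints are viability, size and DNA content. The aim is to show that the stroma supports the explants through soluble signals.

Your most useful purchase will be fibroblasts with a stable fluorescent label. Separate inserts do not guarantee six weeks of separation, as fibroblasts may arrive next door in half that time and inflate both size and DNA. Experience across labs is mixed and these safeguards are unvalidated, so find out what happens in your plates.

At setup, add wells pairing stroma with an empty insert. Cells appearing there prove crossover, though their absence cannot clear wells containing explants.

Each week, inspect floors, insert walls and explants, noting whether improvement comes before any labeled arrivals.

At the end, image the explants undisturbed, then look for the label within them and on their surfaces, against stroma and unexposed explants. Stain both membrane faces and the floors for nuclei. Report the proportion of affected wells and the effect with and without them. If cells crossed, try hanging inserts and verify again.

Run a filtered conditioned-medium group in parallel. Success there supports your soluble explanation, although failure would not disprove it.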